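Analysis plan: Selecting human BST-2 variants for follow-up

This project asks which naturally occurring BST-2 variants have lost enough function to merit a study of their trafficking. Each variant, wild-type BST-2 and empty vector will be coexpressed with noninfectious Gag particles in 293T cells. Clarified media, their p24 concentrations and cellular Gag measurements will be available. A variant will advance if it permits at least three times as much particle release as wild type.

Selection will rest on pellet p24. Under strong restriction, non-pelletable antigen may dominate the medium, so that roughly 20–40-fold restriction reads as only 5–8-fold. This compression could bring a partly defective variant close to wild type and wrongly exclude it. Reports of the bias are inconsistent, so the analyst will check its size for each construct.

Equal volumes will be pelleted through 20% sucrose after input aliquots are reserved. Antigen amounts in the pellet and overlying liquid must sum to the input within assay error, or the sample will be repeated. The pelletable fraction will be recorded as pellet divided by input.

Release will be defined as pellet p24 divided by cellular Gag, assuming comparable Gag per particle. Variants will advance when release(variant)/release(wild type) is at least three. Immunoblots of serially diluted pellets will verify these calls and reveal processing differences.

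Unfractionated readings may substitute only where pelletable fractions prove similar. Otherwise, their vector-to-construct ratios will be listed as probable lower bounds on restriction and will not be used to exclude a variant.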